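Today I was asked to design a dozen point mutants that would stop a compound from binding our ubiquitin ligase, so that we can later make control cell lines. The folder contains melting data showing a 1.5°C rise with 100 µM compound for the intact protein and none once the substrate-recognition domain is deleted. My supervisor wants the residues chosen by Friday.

Every mutant depends on there being a pocket to disrupt, and I don't know that yet. Ordinary detergent can add a degree or two and lose that effect when a sticky domain goes. First, then, both proteins get melted with CHAPS at the same 100 µM, under identical solvent conditions. Experience elsewhere is inconsistent, with detergents pushing melting points down as well as up, so I'll determine our own background. If it resembles the compound's pattern, these melts can't justify any residues. I'll order primers only after an independent titration demonstrates saturation and believable stoichiometry.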